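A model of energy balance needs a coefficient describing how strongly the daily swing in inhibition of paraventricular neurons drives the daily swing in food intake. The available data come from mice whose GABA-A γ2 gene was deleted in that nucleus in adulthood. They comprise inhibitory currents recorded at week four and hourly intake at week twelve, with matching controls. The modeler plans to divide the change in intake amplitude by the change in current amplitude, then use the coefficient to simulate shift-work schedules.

Start from how the measurements arise. As a simple approximation, write the nucleus's output as O = N × r, where N is the number of living neurons and r is their mean activity. Let r = b − g(m + a cos ωt), where b is baseline drive, g is responsiveness, m is mean inhibition, a is its daily amplitude and ω corresponds to a 24-hour cycle. The output rhythm then has amplitude N × g × a.

The proposed ratio assumes that only a changes. However, deletion also lowers m, and sustained disinhibition can reduce N by weeks eight to twelve. An electrode samples only living cells, so even late recordings say nothing about N. The ratio would credit the effect of a lesion to the rhythm. Each term needs its own treatment.

1. Predict what falling N would do. Paraventricular lesions cause obesity and flat rhythms, whereas acute activation suppresses feeding.

2. Measure N at about four, eight and twelve weeks with reporter-independent neuron counts, and stain for cleaved caspase-3. Cre-injected wild types reveal loss due to the vector.

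3. Measure intake before N falls and compare onsets. Dividing late data by the surviving fraction is no repair, because real circuits need not scale linearly.

4. Remove a while preserving m. Combine floxed γ2 with a Cre-activated constitutive copy at Rosa26, and inject Cre in adults to avoid developmental compensation.

5. Confirm those conditions. Protein should be near normal and constant at four times of day, currents should persist without a day–night difference, and N should hold through the endpoint. Estimate the coefficient from this group and its controls.

6. Distinguish g from mean activity using separate Kir2.1 and NaChBac clamps, low and high respectively. Check survival, and compare c-Fos after fasting and two hours of refeeding. A shared phenotype with a lost response implicates responsiveness.

The evidence for degeneration is largely qualitative, and its share of the phenotype is unknown, so N must be measured and cannot be borrowed.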